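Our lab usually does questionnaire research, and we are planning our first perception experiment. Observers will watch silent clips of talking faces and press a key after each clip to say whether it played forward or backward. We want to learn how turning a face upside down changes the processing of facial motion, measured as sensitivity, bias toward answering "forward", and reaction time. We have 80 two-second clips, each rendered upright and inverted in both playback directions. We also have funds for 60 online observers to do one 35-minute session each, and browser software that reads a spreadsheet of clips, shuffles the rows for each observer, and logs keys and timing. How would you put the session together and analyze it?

I have 320 stimuli, and at roughly four seconds per trial they take about 21 minutes, leaving room for instructions, practice and breaks. The easy route is one shuffled spreadsheet, as with questionnaire items. Would all three measures keep their meaning?

Each clip appears four times, so memory might help. But every clip runs equally often in each direction, and without feedback, recognizing it reveals little. With balanced order, I can accept that.

Bias is more troublesome. The usual signal detection calculation suits a run of trials of one difficulty, over which the observer settles on a criterion. Here people may answer "forward" whenever the motion looks natural. Mixed among upright faces, inverted ones will look odd, and observers often carry one standard across interleaved conditions even when they can tell them apart. I could get a strong "backward" bias that partly reflects contrast with neighboring trials. That is only a risk, but it touches a main outcome. Blocking lets each orientation acquire its own criterion, and counterbalancing handles the resulting practice and fatigue effects.

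Reaction time normally starts when the evidence arrives, whereas my observers may decide during the clip and wait. Allowing early answers would make viewing time differ between orientations and muddy sensitivity. I would rather keep exposure fixed and treat latency from clip offset as a secondary measure of remaining hesitation.

So I am fairly confident in four blocks of 80 trials, each containing one orientation and equal numbers of forward and backward clips, with each source clip appearing once per block. Thirty observers get upright, inverted, inverted, upright, and thirty get the opposite. Each block has its own shuffled sheet, following brief practice with both orientations.

For each observer and orientation, I will calculate d-prime and criterion, counting "forward" to a forward clip as a hit and adding half a count to every cell. I will then estimate inversion effects with a probit mixed model, including observer and clip variation, and analyze log latencies on correct trials with a corresponding linear model.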